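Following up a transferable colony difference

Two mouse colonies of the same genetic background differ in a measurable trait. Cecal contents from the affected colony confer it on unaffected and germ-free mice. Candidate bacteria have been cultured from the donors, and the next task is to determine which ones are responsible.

Every successful transfer so far has involved a complete community. Neither recipient has been shown to support a lone isolate, which may require partners they lack.

1. Abolish the trait in affected-colony mice with an antibiotic, because partners may persist there. Try vancomycin at 0.25 g/L in drinking water for two weeks.
2. Verify by sequencing that candidates fall while other residents remain, since losing partners can conceal a driver.
3. Confirm that suppression outlasts the assay, or relapse will resemble restoration. If no drug achieves this, use pools and leave-one-out mixtures in unaffected mice.
4. Withdraw the drug so that isolates can establish, and gavage one per group daily for eight days.
5. Give saline to untreated and antibiotic-only affected-colony mice to define the full trait and baseline. Report (isolate − baseline) / (untreated − baseline).
6. Include a pooled-isolate group to check that restoration is possible, since experience with this design covers only one trait.
7. Test hits in germ-free and unaffected mice to explore dependence on context. Failure there does not cancel a hit.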